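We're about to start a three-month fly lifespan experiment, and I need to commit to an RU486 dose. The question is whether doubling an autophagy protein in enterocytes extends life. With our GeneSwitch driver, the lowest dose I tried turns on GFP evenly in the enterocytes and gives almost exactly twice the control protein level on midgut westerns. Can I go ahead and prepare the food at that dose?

Stain for the autophagy protein before committing. It could be accumulating in a minority of enterocytes despite the even GFP. A doubled band could mean that a tenth of them reach elevenfold while the rest stay unchanged, which would test a different hypothesis.

Use fed and vehicle-only flies matching your westerns in age, dose and timing. Identify every enterocyte by nuclear staining, then count the share brighter than controls in each gut. Proceed if they rise together. If they split, try other doses or drivers and stain again.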